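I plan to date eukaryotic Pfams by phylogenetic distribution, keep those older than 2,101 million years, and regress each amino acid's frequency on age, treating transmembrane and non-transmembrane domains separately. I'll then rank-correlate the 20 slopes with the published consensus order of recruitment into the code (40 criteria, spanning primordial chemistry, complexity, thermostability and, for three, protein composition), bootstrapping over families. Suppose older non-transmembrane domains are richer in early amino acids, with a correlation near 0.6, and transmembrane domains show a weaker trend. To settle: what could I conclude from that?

I could conclude that, among ancient non-transmembrane domains, older families favour amino acids thought to have entered the code early. This is consistent with a lasting imprint of recruitment order, without proving that cause.

A rank correlation of 0.6 across 20 amino acids gives a nominal p of roughly 0.005, and the bootstrap will show its stability across families. Could the composition-based criteria make the comparison circular? They are only three of 40, so they should barely move the consensus ranks and are very unlikely to generate this correlation. A weaker transmembrane trend is reasonable because membrane insertion constrains composition, though I should bootstrap the difference before claiming that the classes differ.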